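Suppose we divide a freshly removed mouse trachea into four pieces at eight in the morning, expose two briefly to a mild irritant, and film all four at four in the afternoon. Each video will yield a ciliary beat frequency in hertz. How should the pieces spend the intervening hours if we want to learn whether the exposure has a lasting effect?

Each frequency reflects the exposure, the bath and the time since dissection. Warm saline alone ends beating within six hours, leaving nothing to compare. Adding potassium preserves a normal rate for two hours, but slowing appears by six. Adding glucose too sustains twelve hours, comparably to complete medium on preliminary evidence, so serum is unnecessary. That leaves time, which raises the rate and requires a simultaneous control. Therefore, hold every piece in a small, static bath of 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C, and divide exposed by unexposed frequency from the same mouse and hour.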